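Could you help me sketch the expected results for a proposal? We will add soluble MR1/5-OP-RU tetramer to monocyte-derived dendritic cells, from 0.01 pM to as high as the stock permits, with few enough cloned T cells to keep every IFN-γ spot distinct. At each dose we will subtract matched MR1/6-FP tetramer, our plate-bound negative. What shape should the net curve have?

Most people would fear merged spots at high doses, but your low T cell number covers that. Notice instead that your reference gets stronger along with your treatment, so any activity it has will increasingly eat into the difference. Pharmacologists see this when a DMSO and polyethylene glycol vehicle suppresses infection itself, leaving a drug less to improve on.

Once your agonist saturates, any rise in 6-FP spots will pull the net curve down, and you might mistake that for T cell inhibition.

Such a rise is possible. Despite its silence on plates, MR1/6-FP can stimulate at high concentrations with dendritic cells, an unexplained finding from a single clone. Sketch two curves: 5-OP-RU saturating early, half-maximal around 0.2–1 pM, and 6-FP flat with a possible late upturn. Use cocultures without tetramer as your zero, and check the control against them at every dose.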